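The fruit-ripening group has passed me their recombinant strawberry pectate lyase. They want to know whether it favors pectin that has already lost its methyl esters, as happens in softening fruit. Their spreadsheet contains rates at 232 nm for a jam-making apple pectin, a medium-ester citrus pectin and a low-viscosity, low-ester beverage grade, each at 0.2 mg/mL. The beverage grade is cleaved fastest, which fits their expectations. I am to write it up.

The words "low-viscosity" catch my eye, because they suggest short chains. The least methylated sample may therefore be the most fragmented, and for some lyases size tracks activity more closely than ester content. That evidence is correlational and comes from a few bacterial enzymes, so I must test it for strawberry.

I will get number-average molecular weights from a size-exclusion column calibrated with pullulan. I will also saponify each powder and express its methanol as a molar percentage of galacturonic acid. Three samples are too few for statistical adjustment, so I need similarly long pectins at roughly 0, 55 and 80% methylation. Comparing the beverage grade with a long pectin of equal ester content will indicate whether size matters here.

Then there is the dilute assay. Esters can change Km tenfold while moving Vmax much less, so the lead at 0.2 mg/mL might be gone near saturation. I will run the matched set between 0.01 and 2 mg/mL and fit v = Vmax·S/(Km + S). I will write that the enzyme favors demethylated pectin only if the matched rates and Vmax/Km both say so.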